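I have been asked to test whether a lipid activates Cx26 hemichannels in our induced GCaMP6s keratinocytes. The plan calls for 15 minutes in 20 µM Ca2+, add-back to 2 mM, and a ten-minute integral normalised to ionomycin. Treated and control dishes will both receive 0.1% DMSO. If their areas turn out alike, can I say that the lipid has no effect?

The solvent would be most people's first concern, but it is matched across dishes.

I am less comfortable with inferring one molecular event from everything a cell does afterwards. A pretreatment can prime that event while disabling the later response that makes it visible. Both groups then read low, and their agreement says little.

Our low-Ca2+ soak is meant to open channels, yet most of the integral comes from a slow wave after the initial spike. That wave is possibly amplification by store release. If the soak removes it, I will be comparing two small transients and could miss a real activation. Normalising to ionomycin would not bring back the missing sensitivity.

So I could not claim no effect. Dropping from 60 to 20 µM can abolish the wave in Cx26 keratinocytes, and keeping it matters more than maximal opening. I will switch to 60 µM for 15 minutes. As the evidence covers one line, I will also compare starting concentrations in ours, with and without 100 µM flufenamic acid. The lipid experiment waits until solvent controls show both an early spike and a wave at 2–3 minutes.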